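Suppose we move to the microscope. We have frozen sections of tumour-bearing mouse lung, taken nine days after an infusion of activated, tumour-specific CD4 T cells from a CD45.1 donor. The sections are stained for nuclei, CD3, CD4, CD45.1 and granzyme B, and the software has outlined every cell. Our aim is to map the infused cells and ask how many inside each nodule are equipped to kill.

Tell the software to find CD45.1-positive cells first, using tumour sections from uninfused mice to set the threshold. Count them all, score granzyme, and classify by CD4 afterwards. The order matters because a week in tumour-bearing tissue can leave many donors without CD4, and these tend to be the granzyme-rich, stronger killers with less cytokine co-production. Requiring CD4 erases them from your map, understates cytotoxicity and would exaggerate polyfunctionality in a companion cytokine assay. Evidence across models is thin, so measure the negative share in your own sections.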